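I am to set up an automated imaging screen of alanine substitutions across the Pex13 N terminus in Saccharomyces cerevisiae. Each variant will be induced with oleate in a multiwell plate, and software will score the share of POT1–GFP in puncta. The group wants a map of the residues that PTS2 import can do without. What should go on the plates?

Most people would run each variant once at native expression and cross off those resembling wild type. That would cross off even the KPWE deletion, ∆2–13. In oleate it looks healthy until Pex7 is cut about tenfold, when its PTS2 import falters and wild type's holds up. Whether single substitutions behave that way is unsettled, but I can't assume they don't.

So every normal-looking variant needs a second well with limited carrier. I'll build the library with a tetracycline riboswitch just ahead of the PEX7 start codon and begin with 250 µM tetracycline during the 16-hour induction. Each plate gets wild type and ∆2–13, and every strain gets RFP–FOX2 to report PTS1 import. FLAG blots of those cultures will tell me whether Pex7 fell equally. If wild type struggles in plates, I'll soften the reduction.

Before clearing a residue, I'll also compare its mutant's membrane-associated Pex7 with wild type's. Variants already defective at native levels need no depletion. Those losing only PTS2 import at matched low Pex7 will go on my map as required under carrier limitation.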